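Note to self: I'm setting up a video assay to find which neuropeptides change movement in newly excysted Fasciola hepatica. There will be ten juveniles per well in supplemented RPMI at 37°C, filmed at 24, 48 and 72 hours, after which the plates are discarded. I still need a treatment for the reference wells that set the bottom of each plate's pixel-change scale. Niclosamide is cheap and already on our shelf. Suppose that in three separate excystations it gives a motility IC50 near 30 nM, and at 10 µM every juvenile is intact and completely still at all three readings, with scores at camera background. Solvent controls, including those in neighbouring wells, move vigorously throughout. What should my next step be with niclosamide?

These wells have one job, which is to show what the camera records when ten juveniles are present and none moves. So consider what happens to niclosamide between the pipette and the final score.

It first enters supplemented RPMI, where it could bind serum proteins, stick to plastic or precipitate. Losses might matter near the IC50, but 10 µM is over three hundred times that value, and the worms are still at every reading. Drifting crystals could register as movement, yet the scores sit at camera background, so any precipitate is not disturbing the measurement.

Could the compound reach other wells? It is not appreciably volatile, although splashes could transfer something this potent. The neighbouring solvent controls are where that would show, and they move vigorously throughout. Residue in the plastic cannot affect a later experiment, because the plates are discarded.

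Inside the fluke, niclosamide is expected to uncouple mitochondria and drain the energy supply. That differs from how a neuropeptide acts, but a reference for zero movement need not share a mechanism with the test compounds. Nor does it matter whether the juveniles are dead or merely paralysed, provided they do not recover during filming, and they remain still through 72 hours.

Then there are the bodies themselves. If they disintegrated, floating debris could raise the pixel change, or the wells could come to resemble empty ones. They stay intact, so the reference preserves the objects that the camera sees in the test wells. Agreement across three excystations also makes one unusually fragile batch an unlikely explanation.

Adopt 10 µM niclosamide as the reference treatment and start the peptide screen. Put reference wells and matched solvent controls on every plate, and scale each reading between those two at the same time point. On the results you describe, I am very confident that it will set a sound floor, and further characterisation of niclosamide would spend juveniles without changing that decision.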